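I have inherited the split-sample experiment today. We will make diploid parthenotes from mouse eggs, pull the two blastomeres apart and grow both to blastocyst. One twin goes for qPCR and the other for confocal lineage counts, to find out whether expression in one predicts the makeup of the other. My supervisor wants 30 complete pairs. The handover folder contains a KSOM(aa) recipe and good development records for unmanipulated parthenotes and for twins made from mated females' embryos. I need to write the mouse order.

I must try media on actual parthenote twins before ordering for the main run, beginning with SAGE 1-Step. The folder covers parthenogenesis and splitting separately, but embryos subjected to both can largely fail in KSOM(aa). If I borrow those rates, I could spend every mouse and end up with scattered singletons, which are useless in this design.

I will buy G-TL as a second single-step human IVF medium, since there is no proven favorite. Each medium gets about 25 pairs, with every activation batch shared between them. I will add our KSOM(aa) too. The evidence against it is thin, coming from one laboratory with a homemade batch, B6C3F1 eggs and atmospheric oxygen, and nobody knows the cause.

I need to separate the cells within five hours of first cleavage. Each goes into its own 75 µL in a round-bottomed 96-well plate, with no oil, and stays unfed for 72 hours at 37°C under 6% CO₂ in air. Intact parthenotes go alongside, plus fertilized twins if I can get them.

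Seeing both cells alive after separation should not reassure me, and neither should handsome controls. My readout is the number of pairs with two, one or no blastocysts. If only the parthenote twins stall, I will try another medium before retraining my hands.

Then I can write the order for 30/(a × s × q × r) oocytes. I will measure a as the share reaching the diploid 2-cell stage, s as the share of pairs surviving separation, and r as the share with both assays completed. For q, the share giving two blastocysts, I will use the lower confidence bound because my pilot is small.

For the confocal twin, I will count NANOG, SOX17 and CDX2 cells. Sisters commonly differ about twofold in epiblast even in good medium, so weak agreement there would not alone mean that my culture had failed.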